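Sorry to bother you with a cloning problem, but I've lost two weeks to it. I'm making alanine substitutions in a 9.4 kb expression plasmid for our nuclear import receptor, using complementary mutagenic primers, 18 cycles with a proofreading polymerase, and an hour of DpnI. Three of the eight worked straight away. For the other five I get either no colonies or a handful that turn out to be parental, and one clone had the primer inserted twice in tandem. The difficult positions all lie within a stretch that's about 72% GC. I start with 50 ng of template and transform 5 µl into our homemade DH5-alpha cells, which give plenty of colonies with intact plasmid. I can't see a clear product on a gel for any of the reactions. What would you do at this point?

I'd switch to back-to-back, non-overlapping primers. Complementary primers probably anneal to each other in that GC-rich stretch, and your tandem insertion fits mispriming. Your cells and DpnI seem adequate.

1. Put the mutation in the middle or at the 5′ end of one primer, leaving at least 15 matching 3′ bases.
2. Use Q5 with GC enhancer, 1 to 10 ng template, 25 cycles, five-minute extensions and a 60 to 72°C annealing gradient. Include a previously successful site, with redesigned primers, as a control.
3. Look for a 9.4 kb band. If only the control amplifies, suspect template structure and try 3 to 5% DMSO instead of enhancer.
4. Treat with kinase, ligase and DpnI, transform, and sequence the whole plasmid.

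If one round fails, order synthetic fragments with reduced GC through synonymous codons, and clone them between flanking restriction sites.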